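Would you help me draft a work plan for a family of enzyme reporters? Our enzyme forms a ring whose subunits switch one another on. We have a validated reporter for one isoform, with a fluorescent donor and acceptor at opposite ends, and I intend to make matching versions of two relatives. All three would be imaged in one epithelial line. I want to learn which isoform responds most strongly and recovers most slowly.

Put an assembly check between cloning and imaging, because matching tags don't ensure matching complexes. The CaMKII sensor Green Camui illustrates this in cleared HEK293 lysate: its α form is full size, whereas a large fraction of its β form is smaller. That need not hold for your enzyme, but missing neighbours would compromise a readout that depends on them.

First, build a singly tagged partner for each new reporter, using the same isoform. Express each construct separately in your epithelial line, then lyse and spin.

Next, run pellets and supernatants on a denaturing gel and probe for the tag. Deal with any fragments before continuing.

Then compare each pair by size-exclusion chromatography, alongside a known complete ring. Smaller species leave the column later. When both partners are late, or most protein is in the pellet, rework the extraction and test untagged enzyme with an antibody. When only the full-length reporter is late, see whether different linkers or tag positions help on a repeat run.

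Advance a reporter to functional calibration once it and its partner are intact and full size.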